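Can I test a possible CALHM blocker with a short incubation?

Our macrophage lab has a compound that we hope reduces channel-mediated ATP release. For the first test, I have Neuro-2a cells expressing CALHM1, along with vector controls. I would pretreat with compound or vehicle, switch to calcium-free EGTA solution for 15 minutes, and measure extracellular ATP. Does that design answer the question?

Make the switch to calcium-free solution as planned, keeping compound or vehicle present and running calcium-containing wells alongside. Subtract the vector cells' response, then compare treatments, checking that the compound does not inhibit luciferase itself.

A short exposure would fall short for CALHM6, which is thought to need recruitment from inside the cell. Its assay takes three hours of macrophage stimulation with poly(I:C) and LPS, in regular medium containing ARL 67156. Your cells express CALHM1, which responds readily to calcium withdrawal, so your design fits.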